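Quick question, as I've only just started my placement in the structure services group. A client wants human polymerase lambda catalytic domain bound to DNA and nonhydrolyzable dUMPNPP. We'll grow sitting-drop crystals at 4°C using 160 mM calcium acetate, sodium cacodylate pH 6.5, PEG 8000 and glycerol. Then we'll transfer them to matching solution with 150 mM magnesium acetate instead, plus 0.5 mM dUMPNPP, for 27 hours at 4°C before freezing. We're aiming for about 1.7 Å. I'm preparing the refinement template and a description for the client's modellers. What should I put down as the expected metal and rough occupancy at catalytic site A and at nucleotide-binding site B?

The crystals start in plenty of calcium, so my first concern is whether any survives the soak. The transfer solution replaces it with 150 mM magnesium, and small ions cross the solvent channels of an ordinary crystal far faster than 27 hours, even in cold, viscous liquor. For the exchange itself, though, a bound calcium must let go of its ligands, and a magnesium must shed tightly held water and fit the same pocket. Need that go equally well at both positions? At B, magnesium can arrive already chelated by fresh dUMPNPP. At A, it has to settle among the aspartates, the α-phosphate and the primer terminus. Fast diffusion guarantees neither, so I should assign them separately.

I cannot get an occupancy from that picture, or even tell which ion wins at A. The answer is an empirical one from this kind of soak: B goes over to magnesium, but A tends to keep calcium as its majority ion, at roughly 70 to 80%. The evidence is limited and the mechanism unproven. An anomalous difference map would help, since calcium gives a much stronger signal than magnesium or sodium.

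I'll list B as Mg²⁺ at full occupancy and A as a likely mixture, starting at 0.7 Ca²⁺ and 0.3 Mg²⁺. Our crystals may exchange differently, so the ratio stays provisional until I have compared the refined occupancy with that map.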